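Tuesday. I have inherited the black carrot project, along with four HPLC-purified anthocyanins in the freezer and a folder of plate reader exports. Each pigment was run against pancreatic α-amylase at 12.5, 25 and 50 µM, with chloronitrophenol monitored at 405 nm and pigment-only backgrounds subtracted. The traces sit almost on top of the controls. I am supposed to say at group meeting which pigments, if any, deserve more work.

I can't dismiss any yet. Even purified black carrot pigments can make product release look faster than it is, covering up inhibition, and subtracting pigment backgrounds won't fix that. Experience elsewhere is mixed, so I need to test ours.

I'll book the calorimeter, inject enzyme once into 1 mM substrate, and record until the reaction ends. Rate equals starting substrate concentration times baseline-corrected power divided by total heat. I'll compare no pigment, 100 µM and the plate's 25 µM. If only calorimetry shows slowing at 25 µM, it decides my ranking.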